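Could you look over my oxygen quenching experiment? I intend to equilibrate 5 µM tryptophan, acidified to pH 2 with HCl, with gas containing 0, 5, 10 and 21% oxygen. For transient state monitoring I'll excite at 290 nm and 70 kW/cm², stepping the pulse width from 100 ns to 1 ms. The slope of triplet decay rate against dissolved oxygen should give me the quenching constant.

Change the solvent first: include 40 mM HEPES, then titrate to pH 2. With acid alone, your signal will drop for 200–300 ns and then climb across widths of 0.5–10 µs, probably because excitation turns the dim cation into the brighter zwitterion. That climb overlaps triplet relaxation and could distort the rates that set your slope. HEPES looks an odd choice at this pH, but 40 mM leaves the climb negligible. Check that it is gone at 70 kW/cm², then run all four gas mixtures from that one stock.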